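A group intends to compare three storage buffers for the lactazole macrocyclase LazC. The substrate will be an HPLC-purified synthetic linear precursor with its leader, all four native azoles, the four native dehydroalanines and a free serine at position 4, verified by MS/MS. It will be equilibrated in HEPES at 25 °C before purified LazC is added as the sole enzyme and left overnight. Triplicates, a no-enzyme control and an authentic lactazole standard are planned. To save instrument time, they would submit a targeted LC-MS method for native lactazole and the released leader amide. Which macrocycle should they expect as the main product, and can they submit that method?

The precursor enters the reaction with its leader, four azoles and four dehydroalanines already installed. Position 4 is the obvious place where the product could differ from native lactazole, since dehydration of that serine would give a macrocycle 18 Da lighter. In a mixture containing the full biosynthetic machinery, such extra processing would deserve attention. Here the substrate is synthetic, purified and verified by MS/MS, so an overdehydrated precursor is not a credible major input.

During equilibration, the peptide encounters only HEPES at 25 °C. Serine does not eliminate water at a useful rate under such mild conditions, and enzymatic dehydration would require glutamylation followed by elimination. Neither the enzymes nor the glutamyl-tRNA is present. The existing dehydroalanines can accept nucleophiles, but HEPES is a poor one, and uncatalysed cycloaddition should be negligible. The substrate should therefore reach LazC essentially unchanged.

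Adding the enzyme also introduces a little storage buffer. A thiol reductant, if present, could consume some dehydroalanine overnight, but none is specified, and any resulting loss would register as a lower product yield for that formulation. It would give no reason to expect a different main macrocycle. LazC itself joins two dehydroalanines by a formal [4+2] cycloaddition, then eliminates water and the leader to form the pyridine. That water comes from the newly formed ring, leaving the serine at position 4 intact, as it is in the natural product. The leader departs as its C-terminal amide.

At the instrument, these are exactly the two species being monitored. Unreacted precursor or a stalled intermediate would go unseen, but neither has to be identified to compare how much product each enzyme sample makes. The authentic standard establishes retention time and response, the no-enzyme control reveals any background, and triplicates show whether differences exceed the scatter. The leader amide provides a second indication of turnover.

The expected main macrocycle is native lactazole with serine retained at position 4, and the group can submit the targeted method as planned.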